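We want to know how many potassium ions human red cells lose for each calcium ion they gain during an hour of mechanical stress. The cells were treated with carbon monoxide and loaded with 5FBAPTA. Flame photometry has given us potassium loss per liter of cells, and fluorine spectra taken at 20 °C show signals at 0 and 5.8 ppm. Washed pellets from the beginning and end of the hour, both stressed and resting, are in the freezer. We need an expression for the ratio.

Inside red cells, 5FBAPTA occupies three pools, and a spectrum at 20 °C displays only two. The third appears to be calcium-loaded chelator attached to protein, probably hemoglobin, whose line is too broad to see at that temperature. Its calcium belongs in the denominator of your ratio.

1. Make every pool measurable. Confirm that the pellets were washed in calcium-free saline, since outside calcium would bind chelator on lysis. Thaw them to break the cells and acquire fully relaxed spectra at 37 °C.

2. Fit the areas F at 0 ppm, B at 5.8 ppm and P near 7.3 ppm, using a baseline that leaves the broad P signal intact.

3. Relate area to amount. Every chelator molecule carries the same number of fluorines, so one constant k converts all three areas to concentrations. Total chelator is therefore C = k(F + B + P). Determine C per liter of cells by spiking the lysate with a known amount of the chelator's potassium salt.

4. Count the calcium. Each molecule in B or P holds one ion, so chelated calcium is Q = k(B + P). Eliminating k gives Q = C(B + P)/(F + B + P).

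5. Isolate the effect of stress. The calcium gain U is the change in Q in stressed cells minus its change in resting cells.

6. Form the ratio R = L/U, where L is the potassium loss in excess of that in resting cells.

To see what omission costs, suppose P is half of B throughout. Counting only kB then recovers two thirds of U and makes R about 50% too large.

That proportion rests on limited evidence, and the protein assignment is indirect, so fit P in each sample and confirm that it grows when an ionophore admits calcium. R refers to net calcium gained, because ions pumped back out are not counted.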